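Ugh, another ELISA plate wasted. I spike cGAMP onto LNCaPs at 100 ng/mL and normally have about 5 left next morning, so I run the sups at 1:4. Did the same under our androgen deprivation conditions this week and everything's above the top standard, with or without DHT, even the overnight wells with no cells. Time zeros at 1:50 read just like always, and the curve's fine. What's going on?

My bet is the charcoal-stripped serum, assuming that's how you deprive them. Ordinary FBS contains ENPP1 activity that degrades cGAMP, so much of your usual overnight loss is probably due to serum. Stripped serum can lack that activity, even though stripping targets small molecules, so most of the spike should survive unless the cells supply active ENPP1. High cell-free wells and no visible DHT effect fit that, while normal time zeros argue against a spiking error. If most of the 100 ng/mL survives, 1:4 puts about 25 ng/mL on the plate instead of 1.25.

Less likely, the new medium interferes at 1:4 but not at 1:50. In a competitive ELISA, anything that suppresses binding reads as high cGAMP.

Rerun the leftover sups at 1:50 on a couple of strips, alongside unspiked deprivation medium at 1:4. Values approaching time zero with a clean blank mean the cGAMP survived, and your experiment is salvageable. A high blank means interference, so dilute further and match the standards' matrix.

To confirm the cause, incubate cGAMP overnight without cells in regular, stripped and serum-free medium, reading regular at 1:4 and all three at 1:50. Stripped sera may not all behave alike, so check each new lot. For androgen effects, compare stripped serum with and without DHT from one lot, since off-scale readings could be hiding a difference. If you want degradation by the LNCaPs themselves, this medium should suit you better. Wash off the regular medium first and measure loss relative to the cell-free wells.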